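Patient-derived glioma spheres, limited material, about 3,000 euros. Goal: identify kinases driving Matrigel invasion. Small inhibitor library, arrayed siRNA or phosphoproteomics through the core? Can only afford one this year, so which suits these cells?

I'd go for the small inhibitor library. It needs few cells, works on intact spheres and directly tests whether invasion can be blocked. siRNA delivery into glioma spheres is often patchy, making negatives hard to interpret. Phosphoproteomics usually wants hundreds of micrograms of protein per sample and could consume the budget while giving you only correlations.

Choose 30 to 40 reasonably selective compounds, with two unrelated inhibitors per target, even if that means fewer targets. I'd cover EGFR, PDGFR, MET, AXL, FAK, SRC, PI3K, mTOR, MEK, p38, JNK, ROCK, PAK and the TGF-beta receptor. The Chemical Probes Portal helps with compounds and concentrations. Allow roughly 1,300 euros for drugs, 900 for Matrigel and culture, and 800 for follow-up. Ask a nearby screening facility about small aliquots before buying.

Seed 500 to 1,000 cells per well in round-bottom, ultra-low-attachment 96-well plates, let spheres form for about three days, then embed in a single lot of growth-factor-reduced Matrigel. Screen in triplicate at two doses, typically 0.1 and 1 µM, with matched DMSO on every plate. That takes about 300,000 cells at most. Image at 0, 24 and 48 hours and normalise invaded area to starting size. Run a small pilot first, with cytochalasin D as a positive control for blocked invasion, to confirm that your line invades reproducibly.

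The main trap is mistaking death or slower growth for reduced invasion, so finish with a live/dead stain and favour compounds that spare viability. Keep an eye out for increased invasion too, which ROCK inhibition can cause. Confirm your best three or so hits with a dose response, a blot for target inhibition and, ideally, a second patient's line.

Hits against different kinases can also reflect one shared off-target, even an ion channel, which viability stains and blots won't reveal. Compare known off-targets at your doses and block any shared one directly. Name a kinase only when both its inhibitors reduce invasion. If one suppresses the kinase throughout the assay but spares invasion, the other is probably acting elsewhere.

siRNA would win if you already had a shortlist and efficient transfection in these cells. Phosphoproteomics makes more sense next year, comparing spheres with and without your best hit, so freeze spare pellets as you go.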